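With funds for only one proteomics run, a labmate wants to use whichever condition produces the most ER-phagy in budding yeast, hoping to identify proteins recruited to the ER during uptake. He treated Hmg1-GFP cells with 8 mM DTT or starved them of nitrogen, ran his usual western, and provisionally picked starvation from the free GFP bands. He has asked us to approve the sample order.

Most people would recheck the densitometry and approve. However, 8 mM DTT blocks vacuolar proteases in this yeast, hiding delivered reporter in the uncleaved band. He could spend his budget on the weaker inducer.

Hold the order until he images equally timed cultures with a vacuole lumen marker. He should compare the vacuolar share of cellular GFP, corrected for background and the untreated share, and choose the higher. This estimate is unvalidated and affected by pH, so close calls need electron microscopy. Counting autophagosomes will not help, because DTT-induced ER whorls bypass them.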